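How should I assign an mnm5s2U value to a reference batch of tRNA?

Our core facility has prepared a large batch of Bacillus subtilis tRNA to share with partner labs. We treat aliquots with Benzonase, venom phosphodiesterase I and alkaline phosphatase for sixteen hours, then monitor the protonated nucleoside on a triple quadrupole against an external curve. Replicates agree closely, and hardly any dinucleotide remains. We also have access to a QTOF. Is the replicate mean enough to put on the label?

Digests made with those enzymes can contain mnm5s2U in three forms: the free nucleoside, a dinucleotide with the adjacent uridine, and an unidentified species about 154 Da above the nucleoside. Your transition is blind to that last species. It apparently arises as the dinucleotide is cleaved, so a digest can look finished and give a very reproducible underestimate. Good recovery of added nucleoside would not settle the matter either, since the loss happens during release from RNA.

I would do the following before printing labels.

1. Run a digest in full scan on the QTOF. In positive mode, look for the heavier species near **m/z 458.1**, along with the nucleoside at 304.096 and the dinucleotide at 610.121.

2. Inspect the whole gradient, as they need not share a retention time. Allow ±0.2 around 458.1 at first, because the shift is known only nominally, and narrow the window once you find a peak.

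3. Check that candidates have plausible isotope patterns and fragment to the modified base. They must also be missing when you incubate the enzymes without RNA.

4. Calculate the content as the sum of area divided by response factor for each of the three forms. Your external curve provides only the nucleoside's factor. If you use it for all three, the label must say "semiquantitative."

5. Repeat with different amounts of enzyme and different incubation times, and see whether the sum stays level while the proportions move. The best recovery control is a known amount of an mnm5s2U oligonucleotide taken through the digestion.

6. Keep your present mean if the two additional forms are negligible. If they are sizable and cannot be calibrated, validate another digestion, or label the batch with "at least" that value or simply "detected."

Support for the +154 species is still thin, and its abundance is not established, so there is no multiplier to borrow. Partners who use other enzymes will need to check their own digests.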